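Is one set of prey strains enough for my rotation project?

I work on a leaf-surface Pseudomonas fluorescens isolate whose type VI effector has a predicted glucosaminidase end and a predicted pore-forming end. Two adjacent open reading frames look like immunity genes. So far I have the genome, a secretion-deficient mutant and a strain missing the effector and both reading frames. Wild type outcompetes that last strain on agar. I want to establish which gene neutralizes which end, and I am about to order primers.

Best answer: Nearly everyone would first add each gene back to the triple deletion and see what rescues it. That is sufficient if it resolves both pairs. However, the killing you see could come entirely from one end. The other might arrive fully functional and still spare your species, leaving its immunity gene with nothing visible to do. Neither secretion assays nor active-site mutations would reveal this. Few examples are documented and the frequency is unknown, but order primers for two prey species so you can check.

1. Try laboratory E. coli as the second prey. Produce each end inside it, with periplasmic targeting for the glucosaminidase, and compare growth with cells making only the secretion domain. Inhibition shows sensitivity without proving delivery.

2. Inventory the attacker's remaining effectors, preferably by comparing its secretome with that of your secretion mutant. Kin are immune to these, but E. coli is not, and their killing would drown out your signal.

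3. Knock out all of them plus your effector, sparing the immunity and apparatus genes. Require continued Hcp secretion and no killing beyond that of the secretion mutant. Extra killing points to an overlooked effector. Should secretion fail, inactivate the effectors catalytically instead.

4. Complement with empty vector, full-length effector or either one-ended version containing the complete secretion domain. Check that all the proteins are secreted and that full length brings killing back. Carry a secretion-deficient control throughout.

5. Give both E. coli and the triple deletion an empty vector, each reading frame singly or the two together.

6. Spot four attackers per prey cell on agar for four hours, then count surviving prey. Tune the conditions until full length clearly differs from empty vector, and compare log counts within a species.

A gene belongs to an end when it protects against that truncation and its neighbor does not. Prey sensitive to both ends should require both genes against full length. An end that kills only E. coli is prey-dependent, while one that kills neither needs other species or conditions before you call it inactive.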